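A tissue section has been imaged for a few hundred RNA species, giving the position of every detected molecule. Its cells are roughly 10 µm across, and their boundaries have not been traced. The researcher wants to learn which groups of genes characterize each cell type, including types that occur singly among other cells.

**Most people would first try cell-sized bins. Why might that disappoint?**
Sparse counts obscure which genes vary together, so independent component analysis (ICA) can return single genes as components.

**Would 40 µm bins lose solitary cells?**
Their multigene signatures generally survive, because ICA unmixes overlapping sources.

**How should the width be chosen?**
Fit about 100 components to normalized counts at several widths spanning 10 to 90 µm. Standardize each component's loadings and count genes with |z| ≥ 3. Stay safely above the width where single-gene components surge, while resolving the structures needed.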